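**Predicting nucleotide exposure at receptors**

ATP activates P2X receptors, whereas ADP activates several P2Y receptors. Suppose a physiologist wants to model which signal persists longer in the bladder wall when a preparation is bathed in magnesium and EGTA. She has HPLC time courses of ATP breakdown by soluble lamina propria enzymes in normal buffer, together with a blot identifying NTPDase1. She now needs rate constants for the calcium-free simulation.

The prediction depends chiefly on measuring each rate in the buffer being modeled. Reducing all rates slightly, as NTPDase1's properties suggest, can give the wrong answer. Calcium chelation with magnesium retained can shorten ATP's lifetime in this mixture while halting ADP removal, favoring prolonged ADP exposure.

Collect the enzymes in normal buffer, remove the tissue, and wash matched portions into each solution. Record separate time courses from 2 µM etheno-ATP and etheno-ADP at 37°C. Where decay is approximately first order, fit:

d[ATP]/dt = −(k₁ + k₃)[ATP]

d[ADP]/dt = k₁[ATP] − k₂[ADP]

Obtain k₂ from the ADP-only reaction first. The ATP reaction then gives k₁, for ADP formation, and k₃, for direct cleavage to AMP. This bypass can sustain AMP production even when k₂ is near zero, and an ENPP inhibitor helps test it.

Support for these opposing responses is narrow and reports conflict, so confirm them in the preparation being modeled. Membrane-bound enzymes need their own measurements before predictions extend to intact tissue.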